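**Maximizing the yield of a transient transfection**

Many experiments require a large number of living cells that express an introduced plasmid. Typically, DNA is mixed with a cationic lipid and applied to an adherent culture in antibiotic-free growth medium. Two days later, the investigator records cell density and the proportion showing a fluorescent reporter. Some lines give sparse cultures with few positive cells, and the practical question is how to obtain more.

Much of this shortfall can result from caspase-dependent apoptosis triggered by lipofection. Supplying serum and withholding antibiotics do not directly block that pathway, and a sensitive line may lose over half its cells. Pan-caspase inhibition can markedly increase both survival and the expressing fraction, although the reason expression improves is uncertain.

Prepare Q-VD-OPh at 50 mM in DMSO and dilute it 1:500 into complete medium, to 100 µM, 20 minutes before applying the complexes. Maintain it through any feeding until readout or 48 hours, whichever is sooner. Longer cultures can then be washed twice and returned to ordinary medium.

Support for this practice is limited to a narrow range of cancer cell cultures. Test 10, 30, and 100 µM in triplicate against matched solvent and untransfected controls, retaining the lowest fully effective dose. Score viability and fluorescence in detached and adherent cells together, because the monolayer alone conceals death.

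Little gain is expected where toxicity is low or caspase-independent. The treatment is unsuitable for studying caspase-dependent processes, and lingering stress may complicate signaling measurements.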